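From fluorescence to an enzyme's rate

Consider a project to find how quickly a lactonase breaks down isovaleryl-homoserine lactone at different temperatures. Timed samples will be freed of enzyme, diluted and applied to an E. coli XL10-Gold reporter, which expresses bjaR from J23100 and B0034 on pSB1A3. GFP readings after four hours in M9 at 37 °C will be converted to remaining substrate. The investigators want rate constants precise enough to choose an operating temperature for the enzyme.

A rate constant is only as good as the concentrations behind it. This reporter compresses its entire response into a three- to fourfold range, because its abundant BjaR activates transcription even when no lactone remains. Subtracting the blank removes the average background but leaves its noise, which obscures the late time points.

Widen the range first by translating less activator. Substitute B0033 for B0034 at bjaR, leaving the start codon and the GFP gene alone. The floor drops roughly tenfold and the ceiling rises roughly fourfold. The midpoint of the response also moves to about four times the concentration, which can usually be met by diluting samples less. If late samples contain mere traces, add the BjaR substitution S107R to bring the midpoint below 1 nM.

Next, calibrate the rebuilt strain using fluorescence per optical density, and convert only readings on the rising portion of the curve. With substrate well below the enzyme's Km, plot the natural logarithm of dilution-corrected concentration against time. Take the negative slope as the rate constant, and choose the temperature from those values.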